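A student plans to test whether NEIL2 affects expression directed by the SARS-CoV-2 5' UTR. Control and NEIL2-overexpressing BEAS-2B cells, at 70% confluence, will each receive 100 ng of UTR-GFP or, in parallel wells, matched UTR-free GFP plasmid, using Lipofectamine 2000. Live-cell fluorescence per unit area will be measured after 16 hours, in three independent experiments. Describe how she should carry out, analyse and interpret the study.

Fluorescence per unit area reflects the number of cells in the field, how much plasmid they received, and how much mature GFP each copy produced, plus background from cells and medium. Only part of that signal concerns the UTR.

The obvious risk is that the two lines take up different amounts of plasmid. A twofold difference is plausible and would mislead if UTR-GFP were compared alone. However, the matched UTR-free plasmid enters the same lines with the same reagent, so differences in uptake, density or general expression affect both reporters and cancel in their ratio. To survive that correction, a line would have to take up one of two nearly identical plasmids preferentially, which is unlikely. Parallel wells add scatter, but little systematic bias. Background could distort the ratio if either signal were very dim, so it should be subtracted using mock-transfected wells of each line.

She should seed both lines to reach 70% confluence together, confirm NEIL2 overexpression, and use plasmid preparations of comparable quality. One transfection mix per plasmid should be divided between the lines. At 16 hours, she should image preset fields in low-fluorescence medium with identical, nonsaturating settings, checking that cell coverage and health are similar. Within each experiment, she should divide background-corrected UTR-GFP by UTR-free GFP for each line, then divide the NEIL2 ratio by the control ratio. The three resulting values are best analysed on a log scale and reported with a confidence interval.

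The design answers the question as planned. If NEIL2 has no UTR-specific effect, the final ratio will be near one, even if one line is much brighter with both plasmids. A value consistently below one indicates that NEIL2 overexpression reduces UTR-directed expression, and a value above one indicates enhancement. Reporter mRNA measurements would then help separate altered transcript abundance from altered translation.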